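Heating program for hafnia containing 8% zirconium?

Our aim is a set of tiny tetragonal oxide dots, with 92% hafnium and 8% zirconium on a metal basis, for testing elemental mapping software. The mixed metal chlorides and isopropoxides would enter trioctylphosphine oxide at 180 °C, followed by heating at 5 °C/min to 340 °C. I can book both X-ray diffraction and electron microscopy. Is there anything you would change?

Best answer: Add a second batch in which the premixed powder enters at 340 °C, under argon counterflow in a shielded hood. For pure hafnia in this solvent, that gives 4 nm dots with tetragonal-looking diffraction, while your ramp gives monoclinic rods. Whether your composition follows suit is an open question, but you risk getting rods too. Keep reagents and hold time equal and record internal temperature. Judge phase by X-rays and shape at low electron dose, because high-resolution imaging can turn hafnia dots monoclinic. Keep ramping if both give dots lacking monoclinic peaks, and add hot if only that route does.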